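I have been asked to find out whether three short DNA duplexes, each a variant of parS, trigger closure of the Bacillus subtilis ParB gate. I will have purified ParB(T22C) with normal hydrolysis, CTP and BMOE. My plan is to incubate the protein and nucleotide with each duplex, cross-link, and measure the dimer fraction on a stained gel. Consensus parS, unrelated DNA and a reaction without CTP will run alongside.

Would normal hydrolysis leave me with no signal? That is a problem in chilled cells, where gate dimers are barely detectable even though ParB is enriched at parS, so they cannot report chromosome loading. My reactions contain purified protein, which cross-links well with CTP and parS DNA, and closure itself is my question. The usual readout therefore fits. I will divide dimer by total ParB in each lane, compare each variant with the consensus and negative controls, and go ahead with the assay as it stands.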